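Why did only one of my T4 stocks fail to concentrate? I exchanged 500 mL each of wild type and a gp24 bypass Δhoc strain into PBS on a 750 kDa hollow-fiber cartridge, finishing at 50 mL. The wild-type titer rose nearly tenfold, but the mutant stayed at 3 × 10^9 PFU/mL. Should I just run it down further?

A flat titer arises when infectious phage disappears as fast as the volume shrinks. Recovery is (final titer × final volume)/(starting titer × starting volume), so you kept 10%. Stop pumping, because heads missing both gp24 and Hoc can be inactivated in a process that wild type tolerates. Exchange fresh lysate by gravity on Sepharose 4B, collecting the void peak. Evidence for this weakness is limited, so check the permeate, a rinse and an unpumped control for other causes. Return to the cartridge only if repeated small pilots recover enough total PFU.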